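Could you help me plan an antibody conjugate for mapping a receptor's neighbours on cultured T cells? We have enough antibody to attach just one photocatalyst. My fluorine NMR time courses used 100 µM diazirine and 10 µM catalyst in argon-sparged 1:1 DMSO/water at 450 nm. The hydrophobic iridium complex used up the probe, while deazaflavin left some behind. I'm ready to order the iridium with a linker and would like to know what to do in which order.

First, remeasure deazaflavin in phosphate-buffered saline containing only the roughly 2% DMSO from your stocks. Your screen probably undersold it: when irradiated, it oxidises DMSO to dimethyl sulfone, which shortens its own life, and your cells will never be labelled in half DMSO. Keep the concentrations, argon and lamp unchanged, and read conversion at 1, 2, 5 and 15 minutes against an unlit sample. Run a water-soluble iridium analogue alongside in the same buffer. Use that comparison, confirmed on protein in aerated buffer, to decide which linker derivative to order, and only then commit the antibody.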